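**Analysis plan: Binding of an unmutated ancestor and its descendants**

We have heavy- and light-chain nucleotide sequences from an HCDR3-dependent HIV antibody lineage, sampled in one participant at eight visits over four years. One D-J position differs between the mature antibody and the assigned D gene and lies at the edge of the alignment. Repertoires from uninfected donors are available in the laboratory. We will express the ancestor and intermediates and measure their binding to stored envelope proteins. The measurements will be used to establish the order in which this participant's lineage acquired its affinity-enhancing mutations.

Ambiguous junction residues need special handling when a germline construct stands in for the B cells of future vaccine recipients. Those people form their own junctions, so the commonest residue in unexposed repertoires is then the relevant choice. Here the question concerns the history of one participant's lineage. Its single recombination event is exactly what we want to recover, and a population consensus could introduce a residue that the lineage never had.

We will therefore use standard nucleotide alignment and phylogenetic inference. Sequences will be aligned to germline V, D and J genes, using the participant's own alleles where they can be inferred. We will build a maximum-likelihood tree from the clonal relatives and reconstruct the ancestor and intermediates, checking the junction against the earliest, least mutated sequences.

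The disputed position will receive the best-supported ancestral residue, and we will report that support. If two residues remain plausible, we will express both and state whether the conclusions differ. Binding changes will then be mapped onto the branches and interpreted for this lineage alone.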